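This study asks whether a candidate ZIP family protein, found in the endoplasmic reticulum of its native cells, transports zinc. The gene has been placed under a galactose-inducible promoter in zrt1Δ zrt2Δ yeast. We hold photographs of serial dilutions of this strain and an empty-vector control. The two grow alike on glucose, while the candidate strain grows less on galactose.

The growth defect will be recorded as unresolved. We will not attribute it to expression burden or ER zinc depletion by default, because an organellar ZIP can apparently release harmful amounts of zinc into the cytosol even in this host.

The primary test will be rescue by the cell-permeable chelator TPEN. Both strains will be spotted on galactose with and without 20 µM TPEN, and the dose will be lowered if the control struggles. Rescue requires better growth of the candidate strain itself, since inhibiting the control also narrows the gap. Removing zinc should not relieve a general burden, so rescue will be reported as "consistent with zinc transport into the cytosol."

Sensitivity to 3 mM ZnCl₂ will be secondary, because two unrelated stresses could produce it. Decreases in ZRT1 promoter-luciferase signal and alkaline phosphatase activity relative to the vector will strengthen the call. If neither treatment changes growth, transport will remain unresolved.

The precedent is narrow and TPEN binds other metals, so we will check any rescue with zinc add-back and a transport-dead mutant.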